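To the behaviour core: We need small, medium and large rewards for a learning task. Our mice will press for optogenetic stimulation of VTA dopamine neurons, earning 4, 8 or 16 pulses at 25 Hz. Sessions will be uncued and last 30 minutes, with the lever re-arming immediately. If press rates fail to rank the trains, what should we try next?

Before changing the trains, consider that your schedule makes responding very easy. When a little input already produces the full response, large differences in input go unseen. In worm gonads, detergent strips the nuclear lining normally even from mutants with defective loosening of that lining, possibly because their remaining activity suffices for that test.

Your four pulses may likewise keep a mouse pressing about as fast as it can, and you could discard three usefully different rewards as equivalent.

Try a 1 s lockout from train offset. This can leave 16 pulses sustaining pressing, 8 intermediate and 4 near the floor. Labs get mixed results: 3 s suppresses pressing for every train in one mouse setup, while rats can work through 20 s intervals. So pilot ten-minute blocks at 0, 1, 3, 10 and again 0 s, with one train per session. Also pilot 5–10 presses per reward, which can separate frequencies in rats, though heavier requirements can collapse responding in mice.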